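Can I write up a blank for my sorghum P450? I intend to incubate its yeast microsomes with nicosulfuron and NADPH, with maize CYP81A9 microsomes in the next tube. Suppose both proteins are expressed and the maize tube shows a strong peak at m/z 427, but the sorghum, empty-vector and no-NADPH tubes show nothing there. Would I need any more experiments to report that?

You could report it as it stands. Yeast assays of plant P450s can miss activity in one format that appears in the other, so a negative needs retesting when the format has not been validated for that substrate. Pinoxaden, for instance, can give product in cultures and none in microsomes.

Your CYP81A9 tube, together with the clean negative controls, would validate microsomes for the very herbicide you are asking about. There is no need to add whole-cell feeding. State your conditions and report nicosulfuron hydroxylation by the sorghum enzyme as below the detection limit.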